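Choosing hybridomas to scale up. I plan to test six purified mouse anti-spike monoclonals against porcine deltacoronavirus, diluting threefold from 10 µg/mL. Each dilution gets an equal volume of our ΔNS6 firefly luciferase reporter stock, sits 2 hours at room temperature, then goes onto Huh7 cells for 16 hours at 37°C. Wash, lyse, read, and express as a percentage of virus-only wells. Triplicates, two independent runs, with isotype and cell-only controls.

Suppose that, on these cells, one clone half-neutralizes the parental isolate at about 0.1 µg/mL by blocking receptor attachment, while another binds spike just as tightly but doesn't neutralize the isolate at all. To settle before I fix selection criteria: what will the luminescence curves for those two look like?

A reporter virion first spends two hours at room temperature while antibody coats its spikes. It may lose some infectivity, but coronaviruses generally tolerate that wait, and virus-only wells share the loss. Replacing NS6 leaves the spike's attachment function intact.

On reaching Huh7 cells, a virion coated with the blocking clone cannot attach, while one carrying the other clone enters, replicates and expresses luciferase. Antibody remains present, so blockade should persist. Deleting NS6 might reduce later spread, but a 16-hour reading needs only entry and replication. Luciferase carried over in the stock could raise the baseline, although washing removes free enzyme and newly made intracellular enzyme should dominate.

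The blocking clone should therefore give a sigmoid curve, near cell-only background at the highest concentrations, crossing 50% at roughly 0.1 µg/mL and approaching 100% with further dilution. The non-neutralizing binder should stay near 100%, alongside the isotype control. Selection on half-maximal concentration and depth of inhibition is sound. About eight dilutions will cover the curve, allowing for the twofold dilution on adding virus.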